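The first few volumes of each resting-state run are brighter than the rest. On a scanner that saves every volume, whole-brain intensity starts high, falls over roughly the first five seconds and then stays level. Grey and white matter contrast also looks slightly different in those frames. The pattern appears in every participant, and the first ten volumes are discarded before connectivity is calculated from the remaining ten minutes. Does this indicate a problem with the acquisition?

No, this is the normal approach to steady-state magnetisation. The first excitation acts on fully relaxed tissue and gives a large signal. Because longitudinal magnetisation doesn't fully recover between excitations, the signal falls over the next few volumes and then levels off. Grey matter, white matter and CSF have different T1 values, so their contrast changes too. Many scanners hide this by running unsaved dummy scans.

Discarding ten volumes is enough provided they span the five seconds or so of settling, which they comfortably do at a TR of about 0.8 seconds or longer. With a faster sequence, drop about ten seconds' worth. Remove them before temporal filtering so the transient doesn't spread, and trim the same rows from any confound files computed on the full run. The remaining ten minutes are fine to use.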